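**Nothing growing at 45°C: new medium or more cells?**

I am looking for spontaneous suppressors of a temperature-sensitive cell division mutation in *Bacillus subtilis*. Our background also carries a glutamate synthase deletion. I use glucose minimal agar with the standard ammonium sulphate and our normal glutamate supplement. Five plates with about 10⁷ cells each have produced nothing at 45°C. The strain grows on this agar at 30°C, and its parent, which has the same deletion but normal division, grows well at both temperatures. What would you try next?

**Accepted answer**

I would plate more cells on the same agar.

Ammonium concentration matters when you ask a glutamate synthase mutant to find a new way of making glutamate. The substitute route tends to be inefficient, and a standard recipe can supply too little substrate for it to support a colony. In that kind of selection, you would increase ammonium before anything else.

Your plates contain glutamate, though, so nothing has to replace the missing enzyme. The parent's growth at 45°C confirms that nutrition is adequate there. You are selecting for restored division, and fifty million cells is a small sample if only a few particular base changes can provide it.

Start about ten independent cultures at 30°C, concentrate them, and spread 10⁸ to 10⁹ cells per prewarmed plate. Take viable counts at 30°C, and bag the selection plates so that they do not dry out. Restreak candidates at 45°C, keeping one per culture to avoid siblings. Sequence the division gene first to identify revertants and changes within that gene, then send the remaining isolates for whole-genome sequencing.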